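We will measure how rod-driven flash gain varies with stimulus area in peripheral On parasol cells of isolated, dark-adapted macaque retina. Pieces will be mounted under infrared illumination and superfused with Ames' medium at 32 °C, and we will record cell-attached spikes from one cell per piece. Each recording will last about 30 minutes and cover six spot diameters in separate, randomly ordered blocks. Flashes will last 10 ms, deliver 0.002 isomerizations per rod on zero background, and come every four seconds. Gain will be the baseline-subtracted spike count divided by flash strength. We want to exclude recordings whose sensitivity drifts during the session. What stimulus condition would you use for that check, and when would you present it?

At 0.002 isomerizations per rod, about one rod in five hundred absorbs a photon on each flash. A peripheral parasol centre pools several thousand rods, so a spot covering it delivers on the order of ten isomerizations. In a sensitive preparation, that should produce a clear but variable burst, with room to grow or shrink as sensitivity changes.

Cumulative adaptation is unlikely with so few photons and four seconds for recovery, so extra flashes of this kind should not disturb the measurement. A brighter probe would give more repeatable counts, but it could saturate and look stable while dim-flash gain fell. Adding a background would change the operating state of the rod pathway. Spontaneous firing alone is also a poor guide, since it can be very low in darkness and need not follow gain.

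Your own flash is therefore the right probe, and the remaining choice is its size. A tiny spot would be dominated by photon fluctuations, while a very large one could bring in surround effects. A spot roughly filling the centre avoids most of both problems.

Timing matters because each diameter occupies its own block. Random ordering protects the population average, but within one cell drift still looks like an area effect, and testing only at the ends could miss a temporary dip. Thirty minutes allows 450 flashes. Seven reference sets of fifteen cost seven minutes and leave about 57 trials per diameter, which is a reasonable trade.

I would present one fixed, centre-sized spot, using the same 10 ms, 0.002 isomerization flash on zero background, fifteen times before the first block and after every block at your usual interval. Exclude recordings whose baseline-subtracted reference count changes by more than a preset amount, say 25 percent. As precautions, require that change to exceed what trial-to-trial scatter would explain, and confirm in your first few cells that halving the flash clearly reduces the response. I am confident this will catch drift large enough to distort your area curves, though small changes will remain within the noise.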